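An extra band appears on a DNA footprinting gel where the thymine substitute aminoallyl-dU should leave a gap. For unknown reasons, reactions intended to cut at guanine and adenine cut there too, so a protected stretch can seem to contain an exposed guanine. More generally, an unusual component can respond to processing and be counted as a familiar one.

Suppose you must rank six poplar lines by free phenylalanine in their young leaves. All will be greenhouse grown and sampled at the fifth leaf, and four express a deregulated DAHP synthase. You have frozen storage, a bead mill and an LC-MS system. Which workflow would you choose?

Look for an unusual constituent exposed to conditions assumed to leave it intact. If it reacts, it can add to another compound's signal. The cases match in pattern, though not in any known mechanism.

| Footprinting | Poplar |
|---|---|
| Thymine substitute | Arogenate, if it accumulates |
| Cleavage treatment | Mildly acidic extraction |
| False guanine band | Newly formed phenylalanine |

Suspect, then, that lines rich in arogenate would rank too high.

Extra bands can be allowed for afterwards, but arogenate converted in an unbuffered extract is simply phenylalanine, so prevent the reaction.

- Partition methanol–chloroform extracts with cold 1% 2-amino-2-methyl-1-propanol at pH 10.
- Freeze-dry and redissolve in 80% methanol with 1 mM NaOH.
- Separate by zwitterionic HILIC. Exclude the later peak at phenylalanine's mass, which arogenate generates inside the spectrometer.
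- Check poplar with a parallel aliquot using water and no NaOH. Raised phenylalanine with reduced arogenate would reveal conversion.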